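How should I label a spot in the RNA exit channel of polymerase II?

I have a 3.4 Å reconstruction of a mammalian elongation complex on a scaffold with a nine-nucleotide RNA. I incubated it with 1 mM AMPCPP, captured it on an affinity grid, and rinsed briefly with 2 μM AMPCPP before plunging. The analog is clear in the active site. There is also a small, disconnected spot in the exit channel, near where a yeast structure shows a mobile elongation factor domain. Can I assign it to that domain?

I would test a second AMPCPP before any protein. Your RNA is too short to fill the exit channel, so a surface that normally contacts RNA was available while the analog was at 1 mM. A filled active site does not prevent binding elsewhere, and proximity in yeast does not identify your spot.

Begin by listing everything the sample met, at its highest concentration. The rinse recipe is misleading because the real level is roughly C = C_buffer + f × C_assembly, with f being the share of the final volume left from incubation. A share of 5% would give 52 μM. Nor can you exclude the analog by putting a guessed Kd into C/(C + Kd), especially as a quick rinse may not reach equilibrium.

Next, confirm where your RNA ends, and compare the spot with the active-site analog. A nucleotide weighs around 0.5 kDa. A domain of 70 residues weighs around 8 kDa and ought to show helices or strands. Anything that large, or connected to a chain, should be tried as protein or RNA first.

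If the sizes match, place AMPCPP and look for base stacking and phosphates beside lysine, arginine or magnesium. Compare it with your other additives and ions, using one half-map for refinement and the other for validation. Also align the yeast domain itself with your factor, since flexible regions often diverge.

Then filter related maps to a common resolution. You would expect the spot to vanish with a longer RNA or without the analog. Leaving out or swapping AMPCPP is the most direct test, and it is worthwhile because support for this sort of retention is limited.

If the fit survives, write that the density is consistent with AMPCPP and probably arose from the 1 mM incubation. Infer nothing about transcription from it. If no candidate is convincing, model nothing.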